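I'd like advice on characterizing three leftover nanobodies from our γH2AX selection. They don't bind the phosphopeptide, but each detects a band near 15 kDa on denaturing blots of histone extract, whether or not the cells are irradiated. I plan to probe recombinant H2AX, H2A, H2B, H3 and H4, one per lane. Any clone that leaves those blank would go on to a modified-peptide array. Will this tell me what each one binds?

Bands like these can arise when a selection yields binders to other chromatin components, and the core histones crowd into a narrow region of the gel. It is tempting to assume that each band marks an epitope on one chain. However, the nanobody chromatibody gives just such a band while binding the H2A–H2B heterodimer and neither histone alone. Your panel would miss it and send you to the array needlessly.

Chromatibody's dimer specificity is reproducible by ELISA. Its western behavior comes from images that haven't been quantified, and there is no telling yet whether other clones share it. Test each of yours as follows.

1. Keep your five single-histone lanes, and add H2A–H2B, H2AX–H2B and H3–H4. These paired lanes are the most important change.
2. Match the amount of each histone between single and paired lanes. Include the reactive extract, and check transfer with a protein stain.
3. If you lack assembled complexes, begin with equimolar mixtures under your original gel conditions. Fresh mixtures haven't been shown to work as well as assembled dimers, so a blank mixture doesn't exclude the pair.
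4. For a clone that detects only a pair, run an overlay. Blot the single histones, incubate replicate membranes with buffer or one soluble histone, wash, and probe. Partner dependence should give signal only where the two partners are combined.
5. Test that clone by ELISA against single histones, assembled complexes and mononucleosomes, coating at 10 µg/ml. Include wells without antigen. You will need real assembled complexes for this step.

Assign any clone that detects a lone histone to that histone. Assign a clone to a complex when its paired lane, overlay and ELISA all agree. For a clone that leaves every purified lane blank, run a native binding assay first, and hold the peptide array until you have that result.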